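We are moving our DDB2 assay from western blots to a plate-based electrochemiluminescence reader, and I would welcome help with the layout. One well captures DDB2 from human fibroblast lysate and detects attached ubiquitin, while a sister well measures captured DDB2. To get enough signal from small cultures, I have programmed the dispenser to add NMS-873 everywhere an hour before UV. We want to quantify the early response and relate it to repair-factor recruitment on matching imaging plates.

Reprogram the dispenser so that your main wells receive no inhibitor. An hour without p97 activity can strongly blunt induced ubiquitylation, as can MG132, probably because free ubiquitin gets used up in old conjugates. A sensitive reader cannot recover a modification that never formed. Your imaging plates could meanwhile show extra DDB2 at lesions, even though it bears less ubiquitin.

Use the first plate to set timing. Give 30 J/m² UV-C and collect several early points, including 15 minutes. Lyse under denaturing conditions, dilute until the enzyme and antibodies tolerate the buffer, and treat with nuclease to release bound DDB2.

Use the second plate to decide about the drug. Suppression is not seen by every lab, so check it in your fibroblasts. Cross three treatments with UV and sham exposure: vehicle, your one-hour preincubation, and dosing immediately after exposure. That last schedule rests on reasoning alone, so accept it only if it gives a better induced signal than vehicle.

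After subtracting blanks, divide each ubiquitin reading by its sister DDB2 reading. Then divide by the mean ratio for sham vehicle. Save lysate to assay modified XPC and, if possible, unconjugated ubiquitin. Parallel losses would favor depletion over something peculiar to DDB2 capture.

For the recruitment question, plate DDB2-null cells restored with either full-length protein or the ubiquitylation-deficient form lacking the first 40 amino acids. Establish that the shorter form joins its ligase complex and permits ubiquitylation of other targets. Comparing these lines tests prolonged residence without a drug.

Add inhibitor-treated mutant wells as well, and read DDB2, XPC and TFIIH at damage. If DDB2 holds steady while the other two decline, the compound has an additional effect, consistent with lost XPC ubiquitylation. Unrestored null wells will not substitute, as they lack both DDB2 and the XPC modification it supports.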